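Measuring chromatin-bound RNA along an intron is meant to distinguish changes in transcription from changes in splicing. I read that faster splicing can nonetheless leave the treated-to-control profile flat, probably because excised introns linger and contribute an opposite slope.

The RELAX test, which asks whether selection on a gene has weakened, has a related weakness. It fits one value to several lineages, so intensified selection in one can conceal relaxation in another. Both readouts seem to lose a real change by blending unlike contributions.

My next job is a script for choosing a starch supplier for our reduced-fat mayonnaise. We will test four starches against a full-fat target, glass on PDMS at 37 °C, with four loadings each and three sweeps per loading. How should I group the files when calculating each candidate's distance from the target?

Grouping by product alone would blend fresh and worked mayonnaise. Sweep number is my equivalent of RNA type or lineage, though I expect dilution rather than reversal. Thickened products lose proportionally more friction between sweeps, so their initial shortfall fades, and I could approve a starch that matches only after shearing.

I'll group by product, sweep number and speed, averaging over the four fresh loadings only. The script must retain sweep 1, because filtering it out as running-in could remove nearly the whole shortfall. Each starch will get three distances, each measured against the target's same-numbered sweep.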